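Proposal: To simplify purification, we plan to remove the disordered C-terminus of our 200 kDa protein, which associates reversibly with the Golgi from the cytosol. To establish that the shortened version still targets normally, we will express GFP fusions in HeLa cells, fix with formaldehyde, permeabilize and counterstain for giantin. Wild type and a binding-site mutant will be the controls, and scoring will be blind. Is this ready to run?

Review: Not quite, because all the evidence for where a mobile molecule resides would come from one chemical preparation. Such treatments can remove or rearrange some material while retaining the rest. Muscle researchers face a similar selectivity, of unknown origin, when resin embedding abolishes collagen's X-ray peaks but leaves those of the contractile filaments.

Your vulnerable material is the cytosolic pool. The shortened protein could lose most of its targeting and still show a bright Golgi, probably because detergent clears the surrounding signal. You would then invest in purifying a defective protein. A dispersed control offers no assurance, since similarly impaired mutants can look quite different once fixed. Processing can also remove real Golgi signal.

Findings vary between labs, so please compare all three constructs live and processed. For the live measurement, use near-endogenous expression, an independent Golgi label and confocal settings that capture dim cytosol without saturation. Report background-subtracted Golgi fluorescence as a percentage of the whole cell's, for 20–30 cells per construct across separate transfections. Call the C-terminus dispensable for targeting only if that percentage is comparable to wild type's.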